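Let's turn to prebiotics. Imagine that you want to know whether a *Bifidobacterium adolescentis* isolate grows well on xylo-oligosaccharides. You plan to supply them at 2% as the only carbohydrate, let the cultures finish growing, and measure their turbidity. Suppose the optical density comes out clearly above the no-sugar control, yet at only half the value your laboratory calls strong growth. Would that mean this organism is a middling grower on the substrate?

An endpoint density comes from light scattered by the cells that accumulated at one particular sugar concentration. We tend to assume that generous sugar gives the maximum, but it needn't. *B. infantis* ATCC 15697, in modified MRS microplates, peaks at 0.4–0.8% 2′-fucosyllactose and loses nearly half that density at 2%. We don't know why, although simple acid buildup probably isn't the answer.

For our organism and sugar, that is a risk to check. So far, we could say only that the isolate grows.

For a quick look, put 0.6% and 2% on one plate at equal medium strength, wait 72 hours, resuspend, and read density and pH. A clearly lower density at 2% tells you that the original test sold the isolate short. If those wells are also more acidic, try again with more buffer.

Two points can miss a peak between them. So before you write "middling", run 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, and judge the isolate where its own curve is highest.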